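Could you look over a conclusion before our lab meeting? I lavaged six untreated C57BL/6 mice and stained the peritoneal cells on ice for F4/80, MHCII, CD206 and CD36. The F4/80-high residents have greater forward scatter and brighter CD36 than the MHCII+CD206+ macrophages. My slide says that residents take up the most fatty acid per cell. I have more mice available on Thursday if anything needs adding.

Hold that slide, because you should expect the opposite order. In the naive peritoneum, the smaller, CD36-dimmer MHCII+CD206+ cells take up more BODIPY C16. MHCII-high macrophages gain surface CD36 within 20 minutes at 37 °C, so staining on ice can understate what they have available during uptake.

On Thursday, measure uptake itself. Incubate one million cells for 20 minutes at 37 °C in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. Wash twice in cold BSA-containing buffer, stain for viability and subset markers, and acquire immediately. Pair the subsets within each mouse.

Also stain CD36 on a cold aliquot and one warmed for 20 minutes. Subtract background and divide warm by cold for each subset. A value above one suggests that your original stain undercounted available receptor.

For supporting evidence, use intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts, which all favor the MHCII+ cells. Claiming that CD36 causes the difference would require blockade or deletion.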